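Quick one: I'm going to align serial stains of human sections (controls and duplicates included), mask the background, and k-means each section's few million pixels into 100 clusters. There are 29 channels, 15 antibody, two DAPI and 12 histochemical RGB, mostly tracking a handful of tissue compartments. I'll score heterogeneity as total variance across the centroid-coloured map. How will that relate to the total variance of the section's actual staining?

I can start from an exact relationship. Because each k-means centroid is the mean of its pixels, total variance equals the variance between centroids, weighted by pixel count, plus the variance within clusters. The map keeps the first part and drops the second, so it cannot exceed the original. The dropped part is precisely what k-means minimizes.

Could that part still be most of the variation? Going from millions of profiles to 100 sounds drastic, but what matters is how many independent directions the data occupy. With 29 independent, equally variable channels, 100 centroids would retain only about a quarter of the variance, as a rough estimate. Here, though, the two DAPI channels largely repeat each other, the RGB channels are strongly correlated, and most markers follow a handful of compartments. A few clusters capture the compartment differences, leaving dozens for gradients and mixtures. For three to five effective dimensions, the usual scaling of quantization error suggests a loss of roughly 5–20%, and distinct compartments make it smaller. Losing most of the variance would require independent noise or fine variation to dominate, contrary to your description.

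I also consider whether the loss could differ between sections. A nearly uniform or noisy section will lose a larger fraction, which could reorder closely matched scores, but it is unlikely to obscure substantial differences.

So I expect the map's variance to track the measured staining variance closely and sit slightly below it, at roughly 80–95%. This assumes you use the 29-channel centroid values at every unmasked pixel, with the same channel scaling, rather than arbitrary display colours. You can get each section's exact retained fraction as one minus the within-cluster sum of squares divided by the total sum of squares.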